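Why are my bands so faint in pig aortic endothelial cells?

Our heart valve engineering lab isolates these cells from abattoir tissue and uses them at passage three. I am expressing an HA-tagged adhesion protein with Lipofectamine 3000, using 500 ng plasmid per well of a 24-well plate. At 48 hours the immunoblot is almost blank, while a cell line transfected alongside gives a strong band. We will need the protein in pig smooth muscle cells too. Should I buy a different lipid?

A new lipid addresses only delivery. Primary vascular cells also detect cytosolic DNA through cGAS–STING, and the resulting TBK1/IKKε-driven interferon response probably suppresses your construct. Cut the DNA and block those kinases for one day with MRT67307. You can keep your fully supplemented medium.

1. Plate about 40,000 endothelial cells per well, aiming for 80–90% confluence the next day.
2. Use 2.5 µg DNA per million cells, which is 100 ng per well. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM. Combine this with 0.75 µL Lipofectamine 3000 in another 50 µL and wait 10 minutes.
3. Bring the well to 5 µM MRT67307, then add the complexes straight away.
4. Rinse after four hours, or earlier if the cells look stressed. **Refeed with medium containing 5 µM MRT67307.** Pretreatment or a four-hour pulse alone will not work, and the drug does not protect against prolonged exposure to complexes.
5. Wash into plain growth medium at about 24 hours, since longer treatment adds nothing.
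6. Lyse at about 48 hours.

Human aortic endothelial cells make around four to five times more protein this way, but pig cells may differ. Titrate from zero to 5 µM at both 100 and 200 ng, and keep the lowest doses that give adequate bands from healthy cells. Bulk blots say nothing about the fraction transfected, so count HA-positive cells, and check viability, localization and the response to a known stimulus. Give empty-vector wells the same DNA and drug exposure.

For smooth muscle, seed 15,000 cells/cm², use 100–200 ng, and leave complexes on overnight with about 2–5 µM MRT67307 or BX795. Avoid BX795 in endothelium, where it is inconsistent alone and lowers expression when combined with MRT67307.

If you later study inflammation, autophagy or metabolism, verify recovery first or use another method, because both plasmid and drug disturb innate signaling.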